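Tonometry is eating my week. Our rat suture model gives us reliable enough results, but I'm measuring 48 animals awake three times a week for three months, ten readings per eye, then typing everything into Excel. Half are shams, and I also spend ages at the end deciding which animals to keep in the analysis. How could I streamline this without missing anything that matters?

Measure less often once pressures have settled. You're taking 2,880 readings a week, and could cut that by about 90% while still describing each animal's pressure exposure well.

1. Keep the early detail. Take two baselines, then measure after surgery and on days one, three and seven, when spikes and failures are most likely.

2. After that, measure all rats weekly, and keep to the same two-hour window. Include the shams, because a retained suture can start raising pressure weeks later, especially if it lies flat without visible gaps above the conjunctiva.

3. Take three readings per eye, going to five if they span more than 3 mmHg. On a TonoLab, each final result already summarises six rebounds, so ten of those adds very little.

4. Stop transcribing. Enter values straight into a tablet form or use a wireless number pad, with one row per eye per session, preloaded animal IDs and range checks.

5. Set the inclusion rules in advance and let the spreadsheet apply them. For example, in the hypertensive group require a mean elevation of at least 5 mmHg over the fellow eye after week one, an intact suture and no serious eye complications. For shams, require at least 80% of readings below 20 mmHg, checking that cutoff against your baselines. Have it flag two consecutive low sessions (or high ones in shams), and finalise exclusions before anyone sees the outcomes.

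Before switching, thin out an old cohort's data to one session a week and the first three readings. Recalculate each rat's area under the pressure curve and see whether the ranking and inclusion decisions hold. If they change appreciably, try five readings or twice-weekly sessions for the first month. You'll also want denser sampling around the start of any treatment that could affect pressure.

Keep your welfare and suture checks at their current frequency, since tonometry has probably been doubling as your eye inspection, and amend the animal protocol if it specifies the measurement schedule.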